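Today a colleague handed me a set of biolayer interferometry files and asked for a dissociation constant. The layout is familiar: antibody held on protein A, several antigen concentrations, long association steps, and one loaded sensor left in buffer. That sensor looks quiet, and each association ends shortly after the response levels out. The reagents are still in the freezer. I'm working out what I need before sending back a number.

A quick KD could rest on plateaus that aren't equilibrium at all. If this antibody lets go of protein A more readily with antigen aboard, departing complexes could be hiding continued binding. The quiet reference only tells me that free antibody stays attached.

These recordings end too soon to settle it. I'll thaw the reagents, attach the antibody covalently to amine-reactive sensors, and repeat the series with longer associations. Matching shapes and constants would support the files. If the captured version flattens prematurely, I'll send the covalent result instead.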